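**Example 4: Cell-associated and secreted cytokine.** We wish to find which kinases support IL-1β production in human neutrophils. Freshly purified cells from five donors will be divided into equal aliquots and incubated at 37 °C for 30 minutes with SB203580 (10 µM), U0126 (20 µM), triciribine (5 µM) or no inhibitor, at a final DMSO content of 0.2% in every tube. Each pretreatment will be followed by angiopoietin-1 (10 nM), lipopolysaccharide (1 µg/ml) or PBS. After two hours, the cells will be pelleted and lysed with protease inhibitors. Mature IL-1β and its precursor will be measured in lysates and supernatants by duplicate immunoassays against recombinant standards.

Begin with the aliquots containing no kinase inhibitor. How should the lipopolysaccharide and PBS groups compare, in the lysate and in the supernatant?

Resting neutrophils contain little IL-1β. Lipopolysaccharide induces the precursor within two hours, but that protein lacks a secretion signal and accumulates in the cytosol. Efficient cleavage and release generally require a second stimulus, such as ATP or nigericin, so synthesis should greatly exceed secretion here.

DMSO is present equally in both groups, so any baseline shift cancels. Selective suppression of the lipopolysaccharide response would not cancel, but it would have to be nearly complete to change the comparison. Strong suppression is mainly a concern at around 1% or more and is unlikely at 0.2%.

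Calibration is less symmetrical. Stimulated lysates contain abundant precursor that the mature recombinant standard lacks, so slight cross-reactivity could inflate their apparent mature IL-1β. This affects the estimate of processing, but leaves the evidence for induction intact. Similarly, a few contaminating monocytes could contribute appreciably to a small supernatant signal, because they release much more per cell. In a highly purified preparation, they are unlikely to change the overall distribution.

The lipopolysaccharide lysates should therefore contain clearly more IL-1β than the PBS lysates, predominantly as precursor, with a smaller rise in the mature form. Supernatants should remain low in both groups, with PBS near the detection limit and lipopolysaccharide giving at most a modest increase. The lysate will be the more informative readout for the kinase inhibitors, and scant secretion should not be read as failed stimulation.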